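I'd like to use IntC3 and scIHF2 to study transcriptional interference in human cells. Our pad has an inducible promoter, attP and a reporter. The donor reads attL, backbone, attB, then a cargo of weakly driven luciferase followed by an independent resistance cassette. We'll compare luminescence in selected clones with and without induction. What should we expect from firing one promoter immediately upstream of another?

Your interpretation rests on a distance, and that distance depends on which of two donor sites recombines. When a construct can be assembled in more than one way, it may contain all the right parts with the wrong neighbours, and a functional readout won't announce the difference.

Your promoters would be adjacent after entry at attB. After entry at attL, the whole backbone would separate them. Transcription might then fade before reaching luciferase, and you could conclude that closely spaced promoters barely interfere without ever having tested them.

I can't predict the luminescence, but the separated arrangement is the one you are most likely to recover. Offered both sites, IntC3 preferentially connects attP to attL and carries the backbone in. That rests on limited evidence and has no explanation yet.

Map the present donor as pad promoter, attP, backbone, unused attB, cargo, attL, reporter. If you use it, screen from promoter to backbone and from cargo end to reporter, and test for attB entry and backbone-free insertion alongside. Since your experiment needs adjacency, I would remove attL first, so that the donor enters through attB. Then subclone and sequence both junctions before measuring any light.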